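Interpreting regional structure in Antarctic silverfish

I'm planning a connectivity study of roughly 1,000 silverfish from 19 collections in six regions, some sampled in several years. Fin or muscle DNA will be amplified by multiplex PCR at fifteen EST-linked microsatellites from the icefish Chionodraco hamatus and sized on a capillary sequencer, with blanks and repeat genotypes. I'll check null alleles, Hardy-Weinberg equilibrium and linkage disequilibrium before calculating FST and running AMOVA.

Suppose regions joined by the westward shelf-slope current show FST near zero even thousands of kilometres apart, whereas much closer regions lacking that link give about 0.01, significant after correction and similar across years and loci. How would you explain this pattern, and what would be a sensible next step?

The best explanation is that the shelf-slope current carries silverfish between regions, so gene flow follows circulation more closely than distance. A sensible next step is to model larval drift and test whether predicted transport explains pairwise FST better than distance does.

Silverfish have pelagic eggs and a long larval and juvenile period. A current averaging roughly 5 to 10 cm/s could move them over a thousand kilometres in a year, and exchange through intermediate populations could keep distant regions genetically similar. Nearby regions without that link would exchange fewer fish and diverge slightly. An FST of 0.01 is small but meaningful for an abundant marine fish, and its stability across years argues against chance differences between cohorts.

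Because the markers are linked to expressed genes, selection could affect some of them. To create this pattern, however, it would have to act similarly on most of fifteen loci, and in a way that matches the current. Selection would more typically make one or two loci stand out. Your signal is similar across loci, which is what migration and drift predict, so the gene flow interpretation stands.

For the modelling, release particles from known or likely spawning areas in an ocean circulation model, using realistic depths, seasons and drift durations. This will also suggest the direction and amount of exchange, which FST cannot supply, since even modest migration keeps it near zero in large populations.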